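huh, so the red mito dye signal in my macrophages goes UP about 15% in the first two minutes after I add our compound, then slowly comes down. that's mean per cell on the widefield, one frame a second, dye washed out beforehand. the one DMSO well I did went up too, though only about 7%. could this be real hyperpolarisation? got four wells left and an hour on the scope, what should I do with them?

It could be, but I'd bet on dye leaving mitochondria or an addition artefact. After washout there is little outside dye to take up, so hyperpolarisation should barely raise a whole-cell mean. Depolarisation can, because concentrated dye brightens as it leaves mitochondria and still counts in the cytosol or endoplasmic reticulum (ER). Imaging every second may itself cause that release. The DMSO rise suggests light or pipetting contributes, and one control can't establish that 15% differs from 7%.

Spend five minutes on your existing movies. Tubules dimming while the cytosol, nucleus or a lacy ER-like network brightens means dye release, though widefield may blur the lace into haze. Tubules gaining contrast fits hyperpolarisation, while a sudden jump or blur suggests pipetting or focus.

Then drop to one frame every 15 seconds, recording two minutes of baseline and six after addition. Run DMSO, compound, DMSO, compound, with matched solvent and gentle, prewarmed additions. Snap an unexposed field afterwards, then finish each well with 2 to 5 µM FCCP or 10 µM CCCP for two minutes, if available.

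If both rises vanish, light was probably responsible. If they persist equally, suspect the addition. If the compound still exceeds DMSO and resembles FCCP in the control wells, it is probably depolarising. Later, measure within a mitochondrial mask rethresholded every frame. A fall there while the cell mean rises supports release.

Check the dye's name, because MitoTracker Red and Deep Red are partly retained and won't reliably track potential after loading, yet can still leak under illumination. In that case, or if results are ambiguous, repeat another day with 10 to 20 nM TMRM left in the bath, using oligomycin as your hyperpolarisation control.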